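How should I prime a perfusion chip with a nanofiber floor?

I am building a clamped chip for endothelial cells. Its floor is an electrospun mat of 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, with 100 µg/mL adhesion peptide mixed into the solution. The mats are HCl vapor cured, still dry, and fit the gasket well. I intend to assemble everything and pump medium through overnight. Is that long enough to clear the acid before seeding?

That flush would carry away your peptide along with the acid. Curing makes the fibers water-stable without fixing the peptide, so you would get an intact floor that is no more adhesive than ordinary PVA.

Before assembly, put the dry mat straight into 1 M NaOH for 12 hours at room temperature. Take care, as it is corrosive. Making this the very first soak retains the peptide without any coupling step.

Afterward, rinse with medium until the pH holds at its fresh value. Mount the mat, apply UV for 12 hours, and prime with medium for 6 hours at 37 °C before adding cells.

Try offcuts first, alongside peptide-free ones given the same base treatment. A few hours after seeding, shake them at 50 rpm for 10 minutes and count what stays and what floats. Static attachment looks good even without peptide.

Nobody has established why this works or whether it lasts for weeks. To check it under your flow, spin in fluorescent peptide and measure both mat and effluent against pH-matched standards.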